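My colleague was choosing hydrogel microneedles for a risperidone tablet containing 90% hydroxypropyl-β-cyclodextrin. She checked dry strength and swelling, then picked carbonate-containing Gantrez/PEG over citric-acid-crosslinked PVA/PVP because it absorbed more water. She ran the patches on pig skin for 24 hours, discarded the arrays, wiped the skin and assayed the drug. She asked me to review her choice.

Her procedure would miss tips left in the skin. Tablets rich in this cyclodextrin can break Gantrez/PEG needles that pass dry tests, so PVA/PVP is the better starting point. Because the evidence is limited, she should test both gels in skin for 24 hours with her actual tablet and with a glucose-substituted control. Before wiping, she should magnify each array and site and record the percentage of tips missing. Loss only under cyclodextrin means changing the gel. Delivery counts only once the needles come out whole.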